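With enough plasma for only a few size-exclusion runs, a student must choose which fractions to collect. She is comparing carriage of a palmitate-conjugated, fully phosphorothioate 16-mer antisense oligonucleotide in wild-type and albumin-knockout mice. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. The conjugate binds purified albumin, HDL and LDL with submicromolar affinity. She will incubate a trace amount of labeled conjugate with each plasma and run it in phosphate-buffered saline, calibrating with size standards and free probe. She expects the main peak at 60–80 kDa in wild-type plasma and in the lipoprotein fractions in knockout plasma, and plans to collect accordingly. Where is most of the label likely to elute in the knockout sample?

I would normally read a 60–80 kDa peak as albumin, because albumin dominates that window. Predicting a shift to lipoproteins assumes that they are the only substantial competitors once albumin is gone. That holds for a panel of three purified carriers, but I need to check it for whole plasma.

Could the probe simply run free? At trace concentration, with submicromolar affinity and micromolar carriers, little should, even allowing for dilution on the column. Saturation is unlikely for the same reason.

So what competes for it? Albumin normally makes up about half of plasma protein, yet the total is only modestly reduced, so other proteins must have increased. Several, including transferrin, hemopexin and alpha-1-antitrypsin, elute in or near albumin's window. Together they could plausibly reach a few hundred micromolar, against perhaps tens of micromolar for HDL particles and much less for LDL.

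If this were plain palmitate, I would still favor lipoproteins. But it carries a fully phosphorothioate backbone, which binds many proteins, and the lipid tail can strengthen those contacts. With roughly a tenfold molar advantage, these proteins could bind severalfold more weakly than HDL and still take more label. Multiple sites per lipoprotein work in the other direction, so I expect the lipoprotein share to rise, but the purified affinities do not show that it will dominate. The competing affinities are unmeasured, which makes this an expectation rather than a certainty.

My best prediction is that most of the knockout label will still elute around 60–80 kDa, close to the wild-type peak but on other proteins, with a smaller share in lipoproteins. Collecting only lipoproteins risks discarding the main peak, so she should collect and count fractions from the void volume through free probe on the first run of each genotype.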